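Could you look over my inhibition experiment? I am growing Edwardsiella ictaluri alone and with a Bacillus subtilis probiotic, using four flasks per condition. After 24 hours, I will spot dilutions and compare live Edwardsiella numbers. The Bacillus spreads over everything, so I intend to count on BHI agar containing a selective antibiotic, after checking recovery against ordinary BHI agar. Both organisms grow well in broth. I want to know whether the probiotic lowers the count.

Change both agars, because your reference plate may itself fail. Plain BHI can give patches of E. ictaluri where you need single colonies, probably because sparse cells succumb to peroxide. Two media sharing that fault can agree and both be wrong. Any catalase-positive Bacillus growing on the plate might also rescue its neighbours and mask inhibition.

1. Supplement both agars with bovine liver catalase at 100 U/mL, which restores isolated colonies. Add a fresh, filter-sterilized solution once the autoclaved medium reaches 45–50 °C, and keep the plates cold and dark.
2. Spot pure E. ictaluri on plain, catalase, and antibiotic-plus-catalase agar. The first pair shows whether your strain needs the enzyme, since the evidence comes from only one. The last pair measures recovery under selection.
3. Confirm that Bacillus alone is suppressed, then plate all eight flasks on one batch of antibiotic-plus-catalase agar.
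4. Incubate at 30 °C, checking overnight and at 48 hours for stable counts.
5. Multiply mean separate colonies per spot by the dilution factor and divide by the millilitres spotted to obtain CFU/mL.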